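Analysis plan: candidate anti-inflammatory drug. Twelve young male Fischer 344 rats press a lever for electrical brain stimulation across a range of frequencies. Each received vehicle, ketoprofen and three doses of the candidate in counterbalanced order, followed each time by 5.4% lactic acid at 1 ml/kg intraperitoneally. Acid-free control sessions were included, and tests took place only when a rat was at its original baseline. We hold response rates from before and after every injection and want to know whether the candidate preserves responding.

These data arise because abdominal irritation suppresses rewarded behavior, and an analgesic relieves that suppression. Apparent efficacy therefore depends on the strength of the challenge.

That matters when both sexes share one concentration. Female Fischer 344 rats can need only about a third of the male concentration and may not recover for weeks from 5.4%, so mixed cohorts need calibration within each sex. Every rat here is male. We will use the usual analysis at one concentration.

1. Fit sigmoid curves to estimate maximal rate (Rmax) and the frequency giving half that rate (EF50).
2. Calculate Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression.
3. Analyze each score by repeated-measures ANOVA, comparing treatments with vehicle by Dunnett's test.
4. Inspect acid-free sessions for effects of the drug alone.

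Findings on acid sensitivity are mixed across laboratories, so check that vehicle plus acid produced partial depression and that ketoprofen relieved it. Conclusions will apply to males challenged with 5.4% acid.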